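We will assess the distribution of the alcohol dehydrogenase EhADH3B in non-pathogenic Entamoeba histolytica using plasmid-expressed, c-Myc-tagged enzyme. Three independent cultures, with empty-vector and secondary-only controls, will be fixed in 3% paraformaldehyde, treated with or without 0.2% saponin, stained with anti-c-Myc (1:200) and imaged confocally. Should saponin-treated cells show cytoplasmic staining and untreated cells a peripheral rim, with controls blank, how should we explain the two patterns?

A trophozoite remains active through harvesting and washing, turning over its surface until fixation stops it. Antibody arrives afterwards, so it cannot induce capping or be endocytosed. Saponin then opens the cholesterol-containing membrane, whereas an intact, untreated cell offers only its exterior.

Handling or fixation could damage that membrane and admit antibody, which blank controls would not reveal. However, leakage would have to affect most cells while exposing only their edges. It would more probably produce variable interior staining, so a consistent rim around a dark interior favours surface exposure.

The tag or plasmid expression could also alter localisation. A short Myc epitope is unlikely to create an export route, and both treatments examine the same construct, so tagging does not explain their difference. Overexpression could change the proportions in each location, which limits quantitative claims about the native enzyme.

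The likeliest explanation is that tagged EhADH3B occupies both a cytoplasmic pool and a surface-accessible pool. Without saponin, only the surface pool is labelled. With saponin, the cytoplasmic signal dominates and obscures the rim, some of which may also be extracted. The patterns reflect antibody access, and do not imply that the enzyme moved or that it spans the membrane.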